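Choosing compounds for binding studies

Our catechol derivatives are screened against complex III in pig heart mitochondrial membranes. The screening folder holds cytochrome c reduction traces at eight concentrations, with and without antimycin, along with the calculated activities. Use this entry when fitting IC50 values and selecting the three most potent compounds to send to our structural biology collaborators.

1. Before fitting, graph the total rate, the antimycin-insensitive rate and their difference in common absolute units. Redox-active catechols can compete for substrates, making even dose-matched blanks misleading.
2. Compare each rate with its preparation's vehicle, using confidence intervals to establish which moved.
3. Rank compounds whose total falls while background stays level, because that pattern supports inhibition.
4. Hold back those whose background rises. With a steady total, their IC50 may describe only a side reaction. Check oxygen consumption before selecting or discarding them, since real inhibition could be hidden.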